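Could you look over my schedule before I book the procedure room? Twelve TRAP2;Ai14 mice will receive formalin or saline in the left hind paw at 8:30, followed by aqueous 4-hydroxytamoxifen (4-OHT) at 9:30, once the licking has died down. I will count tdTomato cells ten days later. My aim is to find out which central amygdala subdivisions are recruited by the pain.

Move the 4-OHT to 13:30. Holding a mouse and piercing its paw activates the central amygdala, and at 9:30 the resulting CreER would probably label those cells too. Expect saline labeling to remain raised at two hours and approach background by five, whereas formalin activation outlasts the licking.

Support for this timing is limited, so first run both treatments at both of those delays, plus a 4-OHT-only baseline. Adopt whichever delay brings saline near baseline while keeping formalin high. The later dose may cost you neurons active only during acute pain.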